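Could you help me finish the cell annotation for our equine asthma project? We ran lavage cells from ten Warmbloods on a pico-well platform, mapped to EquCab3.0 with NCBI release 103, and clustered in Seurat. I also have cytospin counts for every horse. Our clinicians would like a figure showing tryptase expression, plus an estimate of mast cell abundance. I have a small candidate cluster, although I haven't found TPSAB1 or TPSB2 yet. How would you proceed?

Look for your tryptase counts under RET, and confirm that feature's identity from the protein it encodes. In this annotation, tryptase appears to carry the symbol of that unrelated receptor kinase. Searching human symbols or unnamed LOC entries would miss it, and product descriptions help only if they are correct.

1. Establish that the cluster contains mast cells using MS4A2, FCER1A, LTC4S, HPGDS and GATA2.
2. Run `FindMarkers` on it and sort by fold change. Read the top entries for names that make little sense in mast cells, with RET as your first candidate.
3. Extract that candidate's protein from the exact reference you used, or translate its coding sequence, and align it with human tryptases. This is the deciding step. You want high homology and a conserved catalytic triad of histidine, aspartate and serine. Tryptase is about 275 residues long, whereas real RET is about 1,100.
4. If it matches, run `FeaturePlot(obj, features = "RET")` and `VlnPlot(obj, features = "RET")`. The signal should coincide with MS4A2 and FCER1A.
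5. Label the figure "tryptase (annotated as RET)". Correct the mapping before orthologue conversion or pathway analysis, which would otherwise treat these counts as a kinase.

The evidence for this reassignment is strong but indirect, and it cannot separate TPSAB1 from TPSB2. Other releases or providers may name the gene correctly, so repeat the check if you change references.

For abundance, put each horse's sequencing percentage beside its cytospin count. Sequencing equine lavage tends to recover too few mast cells and granulocytes, so a small cluster does not show that they were rare. Looser filtering is unlikely to bring them back. In future runs, loading within an hour in medium with serum and RNase inhibitor may improve proportions. Support for that is thin, so check it against cytology, and do not expect it to rescue mast cells.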